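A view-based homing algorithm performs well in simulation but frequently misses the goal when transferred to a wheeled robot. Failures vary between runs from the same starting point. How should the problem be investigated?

Start by finding out whether the variation enters through the images or the movement. My first suspect would be changing images, especially from lighting and automatic exposure, which simulations usually omit.

Log frames, computed home vectors, motor commands and true pose from an overhead camera for about ten runs from one start. Use a jig to keep the starting heading identical. Then move the robot by hand in 10 to 20 cm steps, following its computed directions. If it now homes reliably, suspect motion or timing. If it still fails, suspect the images or the algorithm.

Work through these causes in order:

- Lighting or camera settings may be changing. Park the robot and watch whether its home vector wanders, then repeat under different lighting. Lock exposure and white balance, normalise contrast, keep people out of view and retake the goal snapshot.
- Tilt or heading error may be misaligning the views. Rotate the robot on the spot and tip it a few degrees, checking that the vector still points home. Calibrate the panorama's centre, stiffen the mount and mask the chassis. If a magnetometer supplies heading, try visual alignment, since motors and steel disturb it.
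- Latency or blur may be corrupting the steering. If stopping before each image cures the problem, slow down, shorten the exposure and discard buffered frames.
- The wheels may be slipping. Compare repeated 1 m drives and 360° turns with the tracking, then recalibrate and limit acceleration.
- The stopping rule may be too brittle. If the robot passes the goal or stops early, replace a fixed image difference threshold with a minimum confirmed over several frames.

If none of these explains it, photograph a grid around the goal and plot the home vectors offline. Starts near a catchment boundary can succeed or fail on tiny perturbations, and intermediate snapshots are then the usual remedy. Judge each fix over about twenty runs, interleaved with the original version so that changing daylight can't masquerade as improvement.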